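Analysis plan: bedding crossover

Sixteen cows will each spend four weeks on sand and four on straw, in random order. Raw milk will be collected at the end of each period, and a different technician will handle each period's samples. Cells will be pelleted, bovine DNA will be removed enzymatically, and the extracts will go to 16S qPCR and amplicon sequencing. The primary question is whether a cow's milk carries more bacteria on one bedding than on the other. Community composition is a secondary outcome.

Both technicians will add EDTA to the milk before any centrifugation. Untreated milk yields a clotted casein pellet, and brief EDTA treatment at that stage, however adequate on paper, can be expected to leave three- to fourfold less signal. Residual casein probably impedes proteinase K. Inconsistent handling would thus introduce false changes within cows.

Every sample and blank will be processed as follows.

1. We will combine 45 mL with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. After 20 minutes at 13,000 × g and 4 °C, we will record any clotting, remove the fat and leave 1 mL of supernatant. The pellet will be resuspended, spun for one minute at 16,000 × g and retained in 100 µL.
3. It will receive 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL) for 30 minutes at 55 °C. After five minutes at 5,000 × g, the supernatant will be discarded.
4. Host DNA will be digested with 10 U DNase I in 100 µL magnesium-containing buffer (20 minutes, 37 °C), followed by inactivation (10 minutes, 85 °C).
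5. Lysis will use lysozyme with mutanolysin, then proteinase K, for 30 minutes each, before bead-beating and column purification.
6. Libraries will receive about 20 first-step and 10 barcoding cycles. Weak reactions will be replicated and pooled, since extra cycling distorts abundances.

Each cow's straw-to-sand signal ratio will be (1 + E)^(Ct_sand − Ct_straw), where E is amplification efficiency. We will analyze log ratios, allowing for period. Extraction success will be judged by qPCR against blanks, because depletion should lower total DNA about tenfold.

Support for early EDTA is limited, and its effect on composition is untested. Before sampling, we will compare both orders on replicate aliquots of one milk, with template dilutions to check for inhibition.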